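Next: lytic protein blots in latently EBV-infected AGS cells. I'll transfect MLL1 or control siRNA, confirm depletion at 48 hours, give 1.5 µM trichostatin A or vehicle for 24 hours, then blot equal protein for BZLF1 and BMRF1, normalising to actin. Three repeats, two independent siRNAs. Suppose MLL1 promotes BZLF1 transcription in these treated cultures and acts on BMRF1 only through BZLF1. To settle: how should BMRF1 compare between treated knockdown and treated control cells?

Trichostatin A does more than open the BZLF1 promoter. It acetylates chromatin widely, so it might bypass MLL1 or switch on BMRF1 independently. However, your premise has MLL1 still contributing in treated cultures, and BMRF1 is an early gene that depends strongly on the immediate-early activators. Broad acetylation could narrow the difference, but erasing it would require the remaining BZLF1 to saturate BMRF1 expression. That is unlikely, especially as much of the blot signal reflects how many cells enter the lytic cycle.

The transfection reagent, RNA duplex and drug solvent can also stress cells, but both treated arms receive them, and your second siRNA addresses sequence-specific effects. A day of trichostatin A may detach some cells, which could then be lost in the washes. That would mislead only if loss were substantial and unequal between arms, and pooling any floating cells with the monolayer covers it. Actin should remain adequate with equal protein loading.

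You should therefore see less BMRF1 relative to actin in treated knockdown cells than in treated controls, alongside less BZLF1, with both siRNAs. Expect weaker induction rather than none, since depletion is partial, and the two proteins need not fall by the same factor.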